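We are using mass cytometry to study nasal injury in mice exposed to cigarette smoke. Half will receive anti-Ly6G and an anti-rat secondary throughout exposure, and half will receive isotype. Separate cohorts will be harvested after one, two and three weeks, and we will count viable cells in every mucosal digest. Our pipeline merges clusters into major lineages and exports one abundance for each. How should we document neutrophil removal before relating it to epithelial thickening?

Change the export so that Siglec-F+ and Siglec-F− neutrophils remain separate at every harvest. Both live in the nose, and extended treatment may suppress the positive cells more reliably. Merging their clusters would erase the information that tells you which population your experiment tested.

1. Stain surface Siglec-F, then fix, permeabilise and stain Ly6G, because the dosing antibody blocks surface detection. Exclude vascular cells with an intravenous anti-CD45 label your instrument can detect.
2. Divide live CD45+ CD11b+ Ly6G+ singlets by Siglec-F, using a control lacking that antibody. Inspect any cluster automatically called eosinophils for Ly6G+ cells.
3. Multiply each subset's fraction of live cells by the digest's viable count.
4. For each subset and week, report frequency, count and 100 × (1 − mean treated count / mean matched isotype count), with a confidence interval. Show totals alongside.

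Findings on this imbalance are sparse and inconsistent, so establish its direction and size under smoke exposure yourselves. Unaltered thickening leaves any persisting subset a candidate. Reduced thickening points to the depleted cells without proving that they act alone.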